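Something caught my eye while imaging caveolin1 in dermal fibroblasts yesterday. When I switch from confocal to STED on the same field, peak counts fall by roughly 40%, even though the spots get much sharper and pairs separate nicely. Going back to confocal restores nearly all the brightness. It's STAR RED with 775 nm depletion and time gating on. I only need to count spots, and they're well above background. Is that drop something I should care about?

No, a 40% drop is normal for gated STED, and it won't affect counting when spots are well above background. The gate discards early photons, the center of the doughnut is never perfectly dark, and a caveola is large enough that some of its dye sits in the depleted zone. Recovery in confocal shows that there is little bleaching, and the cleanly separated pairs suggest the alignment is fine.

For the counts themselves:

- Keep depletion power, gating and detection criteria fixed across samples, with the threshold set on STED images.
- Use pixels of about 20 nm.
- Set a minimum peak separation of roughly 80 nm, so one caveola resolved as a ring isn't counted twice.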